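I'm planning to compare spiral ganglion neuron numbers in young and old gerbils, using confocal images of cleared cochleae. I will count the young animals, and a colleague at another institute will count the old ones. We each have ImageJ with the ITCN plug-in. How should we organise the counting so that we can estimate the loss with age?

Most people would match cell size and spacing, then start counting. But two downloads share the name ITCN. In confocal images of cleared, autofluorescent guinea pig cochleae, the one without a threshold setting averages about 1.6 times the manual neuron count, so mismatched downloads could mimic ageing. The UC Santa Barbara version at threshold 0.1 comes close on average.

Those figures aren't established for gerbils. Install the Santa Barbara version at both sites, enter 0.1, and check it against blind manual counts of the same areas across animals and turns. Report version and threshold with your results.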